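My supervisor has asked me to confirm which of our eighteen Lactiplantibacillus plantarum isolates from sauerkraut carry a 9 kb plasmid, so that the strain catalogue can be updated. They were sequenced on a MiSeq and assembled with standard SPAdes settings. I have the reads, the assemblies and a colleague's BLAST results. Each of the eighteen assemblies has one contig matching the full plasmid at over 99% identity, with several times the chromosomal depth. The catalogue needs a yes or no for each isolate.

A short-read assembly can omit a whole plasmid that is present in the reads, leaving nothing in either the contigs or the final graph. That matters whenever an empty search is about to be recorded as absence. For such an isolate, I would have to map the reads before writing no.

Looking down these results, though, I have no empty searches. All eighteen assemblies contain the plasmid from end to end, so the assembler evidently kept it every time. The matches extend well beyond anything a shared mobile element would explain, and their depth fits an ordinary multicopy plasmid and gives no hint of trace contamination. Remapping or running plasmidSPAdes could not uncover another carrier when every isolate is already counted.

The BLAST results therefore answer the question as they stand. I'll enter yes for all eighteen, record the contig name, identity and fraction of the reference covered, and note the software versions. The updated catalogue can go to my supervisor this afternoon.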